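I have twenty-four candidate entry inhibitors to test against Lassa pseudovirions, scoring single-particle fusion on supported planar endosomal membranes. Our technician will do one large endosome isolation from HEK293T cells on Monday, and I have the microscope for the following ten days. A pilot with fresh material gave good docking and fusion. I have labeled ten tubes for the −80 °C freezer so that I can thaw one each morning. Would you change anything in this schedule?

Yes, ask your technician before Monday to keep the whole preparation at 4 °C. Frozen endosomes can yield malformed membranes that dock virus normally but cannot support fusion, so every compound could look like a hit. Refrigerated endosomes remain usable for up to two weeks, losing roughly a quarter of their fusion permissiveness, although the evidence is limited.

Form membranes as needed, and confirm smooth appearance and vehicle fusion each session. Calculate efficiency as fused divided by docked particles, and inhibition as 1 − (treated efficiency / that day's control efficiency).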